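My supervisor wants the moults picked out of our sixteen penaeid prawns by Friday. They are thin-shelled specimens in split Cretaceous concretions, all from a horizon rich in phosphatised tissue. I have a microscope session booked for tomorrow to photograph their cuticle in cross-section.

Muscle has to decide this, so I'll first confirm that prawns from this horizon routinely retain it. Those containing it are carcasses. Well-exposed ones are moults if I see none and their ultraviolet-excited spectra match local cuticle at several spots. A selectively missing carapace makes me more confident, provided burial was quiet and rapid.

Tomorrow's photographs can't support even "likely carcass". Whatever happens in lobsters, a prawn's cast shell can preserve the delicate inner laminae, although how commonly is unknown. Anything with only lamination in its favour goes down as indeterminate.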